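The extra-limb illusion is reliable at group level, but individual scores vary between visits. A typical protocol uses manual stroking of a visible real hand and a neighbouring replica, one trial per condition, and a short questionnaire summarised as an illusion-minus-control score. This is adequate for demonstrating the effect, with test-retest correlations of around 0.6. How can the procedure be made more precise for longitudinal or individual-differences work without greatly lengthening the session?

Repeat the trials first, since a difference between two single ratings carries the error of both. I would run three 60-second trials per condition, interleaved, with brief movement breaks, and recover the time by asking only two or three ownership items.

- Standardise stroking with audio cues at about 1 Hz, or a motorised brush, and fix hand positions with a template.
- Use continuous rating scales and a practice trial to settle scale use.
- Keep the experimenter, script and each person's trial order constant across visits.
- Fit a multilevel model to separate trial noise from real change.

If all the error were trial noise, tripling the trials would raise 0.6 to about 0.8. Day-to-day variation will limit that, so pilot the retest, and average two visits if it dominates.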